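Twenty minutes of capsaicin is enough to desensitise the sensory nerves around a rat's gut arteries. The peptide those nerves release, however, also suppresses nitric oxide production in the vessel lining. A dilator acting through nitric oxide can then appear to act through nerves. Whenever silencing one contributor drags down another, sensitivity to the treatment cannot tell them apart.

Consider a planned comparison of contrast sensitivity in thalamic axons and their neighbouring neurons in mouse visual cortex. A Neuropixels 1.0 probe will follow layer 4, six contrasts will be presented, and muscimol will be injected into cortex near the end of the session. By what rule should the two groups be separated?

Local neurons are silenced deliberately, as the sensory nerves were, and thalamic axons may be dragged down as the lining was. The link here is unproven, with lost feedback to the thalamus one candidate. Calling every suppressed unit cortical would then contaminate the cortical contrast curve with its own input.

Axons can lose about 80% of their firing, although the evidence across laboratories is mixed and each preparation needs testing. The useful sign is activity that persists amid near silence. Divide each unit's post-drug rate by its baseline, expecting averages near 0.2 for axons and 0.02 for local cells, and judge it against its neighbours. Require also a second waveform peak that lasts over 1 ms and covers more than 10 channels. Confirm the assignment with tetrodotoxin in the lateral geniculate nucleus, which should extinguish the residual firing.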